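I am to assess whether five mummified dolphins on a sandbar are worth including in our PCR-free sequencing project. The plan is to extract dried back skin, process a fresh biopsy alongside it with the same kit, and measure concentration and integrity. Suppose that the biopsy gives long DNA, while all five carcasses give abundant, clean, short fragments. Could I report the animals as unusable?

Shearing by the kit would be most people's first thought, but long DNA from the biopsy would dispose of that. What bothers me is letting the outside speak for the whole. Anything left outdoors tends to deteriorate most where the elements reach it, so a surface sample can understate what survives within.

My skin samples would probably represent the most weathered part of each dolphin. Their generous yield would not make them the best available, since concentration hardly predicts integrity. I could reject those extracts, but rejecting the animals might throw away usable genomes.

In mummified carcasses, frozen muscle can contain less fragmented DNA than the higher-yielding skin. Other groups' experience is mixed, so I need to test ours. I will ask for deep back muscle, bagged without ethanol and frozen at −20 °C, with enough for several extractions in case yields are low. I will write the report after comparing its electrophoresis traces with the skin's and with the provider's threshold.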